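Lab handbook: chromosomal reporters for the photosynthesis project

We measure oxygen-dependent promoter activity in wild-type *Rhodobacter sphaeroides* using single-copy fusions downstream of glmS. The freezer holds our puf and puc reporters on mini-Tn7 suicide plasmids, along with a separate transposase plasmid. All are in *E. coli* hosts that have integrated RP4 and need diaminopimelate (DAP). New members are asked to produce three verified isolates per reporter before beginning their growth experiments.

1. **Always grow a helper strain alongside the recipient and two donors.** Use a DAP auxotroph carrying pEVS104. The donors alone can leave you with empty plates, and the helper improves recovery despite duplicating their transfer functions. The reason is unknown.

2. **If time is short or you need many isolates, also prepare a transposase-expressing recipient now.** Introduce a replicating pBBR1 plasmid with constitutive tnsABCD and maintain selection, such as 25 µg/mL spectinomycin. This costs a round of construction but raises yield substantially, probably by overcoming the short supply of transposase from a suicide vector. Mate the transposon into this strain when it is ready.

3. **Wash cultures and set them to OD600 3.** Washing removes antibiotics that would harm the partners. Use 1 mL recipient, 200 µL transposase donor, 400 µL transposon donor and 400 µL helper.

4. **Spin at 4,000 × g and spot on DAP agar without antibiotics.** DAP keeps the *E. coli* alive. Hold replicate spots at 30°C for four hours and overnight, because these conditions are not optimized for *Rhodobacter*.

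5. **Recover each spot in 1 mL and plate on selective Sistrom's medium without DAP.** Plate dilutions and the concentrated remainder, since integrants may be scarce.

6. **Count recipients on antibiotic-free, DAP-free plates.** Frequency equals resistant CFU divided by total recipient CFU. Multiply it by recipients plated to plan later matings.

7. **Cure the pBBR1 plasmid if you used it.** Grow for 24 hours without selection, isolate colonies and patch twenty. About one in three should have lost its marker.

8. **Verify each isolate.** Resistance does not establish location, so amplify the junction. Measure reporter expression and compare growth with the parent, as a slight cost is possible in minimal medium.

Steps 1 and 2 rest on limited evidence. Include a plain triparental control once. If it supplies enough integrants, neither addition is necessary.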